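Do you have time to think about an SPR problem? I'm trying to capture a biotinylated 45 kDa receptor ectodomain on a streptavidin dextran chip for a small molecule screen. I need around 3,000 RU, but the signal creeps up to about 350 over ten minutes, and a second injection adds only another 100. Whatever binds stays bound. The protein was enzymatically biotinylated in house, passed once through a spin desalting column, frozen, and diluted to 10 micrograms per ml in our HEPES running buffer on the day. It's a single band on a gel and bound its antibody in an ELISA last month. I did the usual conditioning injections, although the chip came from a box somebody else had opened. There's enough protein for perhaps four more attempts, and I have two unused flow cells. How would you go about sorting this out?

My first suspect is leftover free biotin. One spin column can leave several percent behind, and biotin reaches the streptavidin much faster than your protein does. Stable binding with a shrinking second increment fits sites being used up. Next come poor entry into the negatively charged dextran, low biotinylation and a deteriorated chip.

Before touching a fresh flow cell, inject a known good biotinylated protein over the used one. Strong binding means sites remain, so the problem is delivery or labelling. Little binding means blocked sites or a bad chip. A brief pulse over one fresh cell separates those, since brisk binding there implicates biotin in your sample. If both cells fail, replace the chip.

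Meanwhile, spend a microgram or two on a gel shift. Heat the receptor in SDS sample buffer, cool it, add excess streptavidin and run it without reheating. Most of the receptor band should shift. If it doesn't, repeat the biotinylation before cleaning up.

For free biotin, use two more desalting passes or dialyse overnight in a small device with several buffer changes. Do this on the concentrated stock to limit losses. Blocked flow cells cannot usefully be regenerated.

If sites remain and labelling is good, dilute a little receptor into 10 mM acetate at pH 4.5 to 5.5, about a unit below its pI, to concentrate it in the dextran. Try this on the used cell. If it is too acidic or acid sensitive, stay in HEPES and inject for longer.

For the real capture, use 2 to 5 microlitres per minute and check the slope with a two-minute injection before committing. At 2 microlitres per minute, half an hour consumes just 0.6 micrograms plus dead volume. Then block both active and reference cells with biocytin and confirm activity with a known ligand, since the ELISA doesn't establish that the binding site works.

If capture still falls short, keep one aliquot for amine coupling to a plain carboxymethyl dextran chip.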